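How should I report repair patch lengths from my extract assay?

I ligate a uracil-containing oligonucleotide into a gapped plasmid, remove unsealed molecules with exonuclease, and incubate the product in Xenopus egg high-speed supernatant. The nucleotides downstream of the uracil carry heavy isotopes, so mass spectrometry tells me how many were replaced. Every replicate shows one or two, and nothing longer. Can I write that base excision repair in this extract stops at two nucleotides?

Best answer: A plasmid sealed by ligation in vitro is relaxed, and in egg extract relaxed DNA largely hides patches longer than 2 nt. With negative supercoiling, expect longer patches to make up roughly two-thirds of products. Replicates cannot reveal this, and you cannot count on the extract's topoisomerases to erase the difference. Do the following before claiming a limit.

1. Design several downstream sequences, since lower GC content can bring out long patches even on relaxed DNA.
2. Put ¹³C/¹⁵N nucleotides in the lesion strand, labeling the 5′ and 3′ flanks in separate substrates. Most egg extract products also lose a nucleotide or two upstream, which your labels miss.
3. Split each preparation after exonuclease cleanup. **Supercoil half with DNA gyrase and ATP for about three hours at 37°C, and mock-treat the rest.** Phenol-extract and precipitate both.
4. Verify supercoiling on a chloroquine or intercalator-free gel. Ethidium gels show closure but separate the two closed forms poorly.
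5. Assay both in parallel, starting near 150 nM plasmid and 1.5 µg/µl extract protein. Leave the lesion uncut, because pre-incision favors 1-nt patches. Confirm complete repair with a time course of about an hour, and try a second extract concentration.
6. Excise the labeled fragment and run negative-ion electrospray, using mass = charge × (m/z + 1.008). Each fully labeled purine replaced subtracts about 15 Da, and changing U to T adds 14 Da. Divide each product's peak height by the total for all repair products. Complete label loss gives only a minimum length.
7. Report topology, sequence and extract concentration with every distribution.

The evidence for this effect is limited and its mechanism is unproven, so let your own paired reactions decide. For now, you can claim only that downstream replacement stopped at two nucleotides on this relaxed substrate.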